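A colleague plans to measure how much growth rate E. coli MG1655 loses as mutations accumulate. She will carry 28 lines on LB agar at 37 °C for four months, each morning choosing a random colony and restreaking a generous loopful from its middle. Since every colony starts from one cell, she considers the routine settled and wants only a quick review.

Replace the loopful with the entire colony, resuspended and mixed. Under these conditions, repeatedly picking centers yields lines that grow more slowly and survive heat and ethanol better than edge-picked lines, despite the single-cell bottlenecks. Her measured decline would therefore depend on where she puts the loop, and choosing colonies at random does not prevent that. Mixing draws cells in proportion to their abundance. She should mark each plate before spreading, harvest the colony nearest the mark at a fixed age, mix all of it in PBS, and dilute and plate for single colonies.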